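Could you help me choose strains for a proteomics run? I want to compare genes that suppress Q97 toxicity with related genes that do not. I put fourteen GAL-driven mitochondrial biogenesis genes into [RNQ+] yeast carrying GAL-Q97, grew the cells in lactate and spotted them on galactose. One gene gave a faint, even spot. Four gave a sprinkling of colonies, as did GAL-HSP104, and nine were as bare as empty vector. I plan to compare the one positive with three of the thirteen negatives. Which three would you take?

Reclassify the genes first, because your negative group may contain four suppressors. Strongly expressed Q97 aggregates in nearly all expressing cells within about six hours, so a protein induced alongside it has little time to help. Your sparse Hsp104 spot is the warning. Inducing in liquid beforehand can turn such spots into uniform growth, probably because Rnq1 seeds are gradually lost and protected cells multiply.

1. Remake all strains together from one [RNQ+] stock, including empty vector and Hsp104. Older suppressor strains may already have lost seeds.
2. Grow several independent transformants of each in selective lactate at 30°C.
3. Move part of each culture into selective medium with 2% galactose overnight, leaving the rest growing in lactate. This is the change that matters most. Try it on the controls first, adjusting the duration until Hsp104 grows evenly and empty vector stays inhibited, since the supporting evidence is qualitative and covers few genes. Avoid days of passaging, which can raise soluble Rnq1 even in controls.
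4. Match densities and spot tenfold dilutions of both sets on selective galactose and glucose.
5. Call a gene positive if its preinduced spots reproducibly grow evenly beyond preinduced empty vector. The glucose spots may differ, because Q97 kills cells overnight.
6. Count colonies in the set spotted from lactate. Those that recur with a gene but not with empty vector support suppression.
7. Retransform the positives and verify Q97 expression, because the preculture can enrich unrelated escapers.
8. Compare Rnq1 in supernatant and pellet. Also express each positive without Q97, and compare soluble Rnq1 with empty vector after one and seven days.

Then choose three negatives that failed by both routes, and harvest all proteomics samples with matched culture histories. If a positive erodes seeds, its proteome may partly reflect prion loss, and its rescue does not establish protection of cells that keep the prion.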